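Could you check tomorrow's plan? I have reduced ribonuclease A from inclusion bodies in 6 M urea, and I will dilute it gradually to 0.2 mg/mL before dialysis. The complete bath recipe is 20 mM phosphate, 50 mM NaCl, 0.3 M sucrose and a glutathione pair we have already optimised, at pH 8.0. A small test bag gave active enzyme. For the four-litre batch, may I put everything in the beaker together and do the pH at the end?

Yes, dissolve everything and then set pH 8.0 at the temperature of the bath. A final adjustment needs second thoughts when arginine free base is present, because it pushes weak phosphate to around pH 10, and undoing that shift may remove some protection against aggregation. Your additive is sucrose, and nothing on your list drives the pH upward. Glutathione can actually lower it, which is a good reason to adjust last. Make the bath fresh, dialyse as planned, and confirm the activity after spinning out any precipitate.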